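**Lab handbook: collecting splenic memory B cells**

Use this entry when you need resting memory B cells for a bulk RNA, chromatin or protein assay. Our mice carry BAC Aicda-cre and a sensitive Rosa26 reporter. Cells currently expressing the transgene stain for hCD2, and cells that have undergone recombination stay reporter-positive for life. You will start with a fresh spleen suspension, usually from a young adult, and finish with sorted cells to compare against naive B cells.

Steps 1 and 4 matter most, because the reporter⁺hCD2⁻ population can be largely naive. Low Aicda expression during development is enough to label a cell without visible hCD2.

1. **Run a background pilot.** For each mouse, record the labeled fraction of transitional T2 cells (b) and of mature non-germinal-center cells (f). If labeling is steady and survival equal, b/f roughly gives the share inherited from development. Near one, the label says little about memory. Cre-negative controls miss this because it is real recombination.

2. **Gate live singlets, then dump⁻CD19⁺B220⁺CD138⁻ cells.** Put CD3 in the dump, since some T cells carry the label.

3. **Take CD93⁻CD43⁻, then CD38⁺GL7⁻, then reporter⁺hCD2⁻ cells.** This is only a parent gate. It removes transitional cells but keeps the labeled naive cells they become.

4. **Sort IgM⁻IgD⁻ cells as switched memory.** Confirm with IgG or IgA where possible. Switching supplies evidence of activation that does not rely on Cre.

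5. **Collect unswitched memory separately if needed.** Exclude marginal zone cells, which also inherit label, and take IgM⁺ cells expressing CD73, CD80 or PD-L2. State that memory lacking these markers is lost.

6. **Pool mice when yield is poor.** A wider gate readmits naive cells. You can also immunize, wait four weeks or more, and add an antigen probe.

7. **Sequence the JH4 intron.** Include unlabeled naive and germinal center cells for comparison. Score the proportion of sequences with mutations, since a few heavily mutated ones can lift the mean. This demonstrates enrichment only, as activated cells can be unmutated too.

8. **Repeat the pilot for any new driver, reporter or age.** Less sensitive reporters and tamoxifen-pulsed Cre may give much less background. Findings from other groups are mixed, so rely on what you measure in your own cohort.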